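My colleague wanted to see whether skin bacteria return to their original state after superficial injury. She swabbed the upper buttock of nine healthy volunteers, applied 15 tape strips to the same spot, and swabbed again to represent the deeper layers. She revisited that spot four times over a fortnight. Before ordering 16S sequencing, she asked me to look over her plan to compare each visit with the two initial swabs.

A swab collects whatever bacteria the tape has left behind, plus stray DNA from air and reagents. Most skin bacteria sit in the outer layers, and on the buttock their DNA is generally undetectable after about 15 strips. Her deep samples may thus be mostly background, which would make recovery look poorer than it is.

I suggested checking those extracts against blanks by qPCR, particularly as other groups' experience is mixed. If they fail, she has only a surface comparison, which can understate recovery.

For a repeat, she should measure load at 0, 5, 10 and 15 strips and choose the deepest level dependably above background, probably 10. One buttock then supplies three separate baseline patches, stripped 0, 5 and 10 times and swabbed once each. The other carries four previously unswabbed patches stripped 15 times, one each for days 1, 3, 7 and 14. That also keeps repeated swabbing from disturbing regrowth. She should then plot weighted UniFrac distances to each volunteer's own surface and deep baselines.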